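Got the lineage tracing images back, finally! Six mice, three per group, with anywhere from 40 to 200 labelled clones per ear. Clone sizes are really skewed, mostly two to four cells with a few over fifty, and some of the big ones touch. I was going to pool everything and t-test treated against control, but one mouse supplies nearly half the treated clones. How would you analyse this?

Treat the mouse as your replicate, since pooling inflates significance and lets that one animal dominate.

1. Score blind, with one rule for touching clones. Flag ambiguous ones as possible mergers and analyse with and without them, since dropping them biases against large clones.
2. Calculate mean log clone size per mouse and compare three against three with Welch's t-test, reporting the fold change and confidence interval. Skip Mann-Whitney, which can't get below a two-sided p of 0.1 here.
3. Plot each mouse's cumulative size distribution and clones per area, as denser labelling causes more mergers.
4. Check that the direction holds without the dominant mouse.

A mixed model with mouse as a random effect also works, but if the result is borderline, you need more mice, labelled more sparsely.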